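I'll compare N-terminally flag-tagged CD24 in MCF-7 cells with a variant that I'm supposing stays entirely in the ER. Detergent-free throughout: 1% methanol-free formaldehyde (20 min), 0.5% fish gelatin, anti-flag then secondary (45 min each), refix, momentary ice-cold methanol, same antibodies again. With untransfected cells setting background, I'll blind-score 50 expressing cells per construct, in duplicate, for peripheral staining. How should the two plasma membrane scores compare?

Your first antibody round sees cells with largely intact membranes. CD24 is GPI-anchored, so a tag at its mature N-terminus is exposed outside the cell, whereas the retained variant's tag is hidden in the ER lumen. Methanol then opens the cells, and the second round reveals the internal pool, allowing you to recognise expressing cells for both constructs.

Because both rounds use the same antibodies, the final image doesn't record which round produced a signal. Could ER just beneath the plasma membrane therefore pass for surface CD24? ER tubules do approach the edge more closely than light microscopy can resolve. To erase the difference, though, they would have to produce a convincing outline in most expressing cells. In reasonably spread MCF-7 cells, ER appears as a nuclear ring and a network that thins towards the margin, while surface CD24 outlines edges and protrusions. A few rounded or very bright cells may be miscalled, but that should only add a small background.

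I also considered whether the wild-type signal could be lost, since GPI-anchored proteins are poorly immobilised by mild formaldehyde and methanol extracts lipids. Here, however, the antibodies are bound and cross-linked by the second fixation before methanol arrives, so wholesale loss is unlikely. Residual mobility may let the antibodies gather CD24 into patches, but a dotted outline still counts as peripheral staining.

Wild-type CD24 should score much higher, with most expressing cells showing plasma membrane staining. If the variant stays entirely in the ER as you suppose, it should score at or near zero and show reticular and perinuclear staining. Your protocol is suitable for that comparison as it stands.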